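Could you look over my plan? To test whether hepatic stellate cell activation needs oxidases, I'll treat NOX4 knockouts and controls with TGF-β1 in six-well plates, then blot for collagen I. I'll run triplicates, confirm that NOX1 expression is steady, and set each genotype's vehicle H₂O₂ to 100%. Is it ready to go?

You're closing one path and watching only the destination, which misleads whenever a detour exists. Golgi export, for example, can look normal without the sorting factor AP-1 because cargo leaves in tubules instead. NOX1 could be your detour, preserving collagen and making oxidases look irrelevant.

These knockouts can lose the induced H₂O₂ rise yet have a higher baseline, which your 100% would erase. NOX1 sustains it at steady expression, while the shared subunit p22phox goes up. Labs get mixed results, so check yours. Compare all four rates per milligram of protein per hour, and blot for p22phox and the other partners. Before interpreting preserved collagen, add NOX1 siRNA to the knockout and see whether peroxide and collagen induction both drop.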